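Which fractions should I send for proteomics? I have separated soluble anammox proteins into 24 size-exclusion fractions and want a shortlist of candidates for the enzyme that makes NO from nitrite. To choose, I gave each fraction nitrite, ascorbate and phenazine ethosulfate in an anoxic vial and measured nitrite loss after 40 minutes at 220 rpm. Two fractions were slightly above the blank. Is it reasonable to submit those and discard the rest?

Keep them all, and repeat the screen with the vials standing still. Shaking has been seen to lower this activity, so your shortlist could miss weak fractions, especially after only 40 minutes. Use 50 µL of fraction in a 0.3 mL reaction, sealed in an anoxic 20 mL vial. NO should escape that shallow layer unaided. Follow nitrite for two to four hours at 30 °C in the dark, then choose fractions across the blank-corrected peak. Evidence on shaking is limited, but use it only if matched static and shaken vials show a benefit.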